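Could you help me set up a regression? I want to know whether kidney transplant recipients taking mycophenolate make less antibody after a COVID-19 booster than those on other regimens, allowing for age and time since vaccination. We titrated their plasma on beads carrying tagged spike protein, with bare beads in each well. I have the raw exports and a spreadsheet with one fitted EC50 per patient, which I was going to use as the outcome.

Settle the outcome first by overlaying the unscaled curves. Patients' plateaus can lie orders of magnitude apart, and EC50 ignores that height, so it could flatter poor responders and obscure a drug effect. If heights vary widely, subtract the bare-bead signal and take the area under each curve over an identical log-dilution range. Alternatively, use log(spike signal / bare-bead signal) at 1/100, which can track antibody even near a patient's own plateau. Check your choice against an independent quantitative assay, then regress it on regimen, age and time since vaccination.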